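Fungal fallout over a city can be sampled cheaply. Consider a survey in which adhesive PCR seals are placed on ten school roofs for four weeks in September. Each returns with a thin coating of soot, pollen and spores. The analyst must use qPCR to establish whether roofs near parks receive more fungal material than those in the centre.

The most consequential choice is to keep the seal in the extraction. Although releasing the deposit with acetone or ethanol seems tidier, the evaporated wash may give no amplification even from a heavy spore load. A seal that is bead-beaten directly yields about as much DNA as an equal number of free spores.

This holds only for adhesives that remain intact. Bio-Rad Microseal 'B' is suitable. Other products should be spiked, beaten, inspected for clumps and checked for amplification.

Cut several 3 × 1 cm pieces per roof. Bend each edge to edge, leaving the adhesive accessible, and place it in a PowerSoil Pro bead tube containing 800 µL of lysis buffer. Apply two sets of three 45-second cycles at 4.5 m/s, pausing 15 seconds between cycles and icing after each set. Complete the purification and elute in about 36 µL.

Validation remains sparse and does not extend to greased samplers or all spore types. Before comparing roofs, confirm that spores dried overnight on a seal give copy numbers close to those of identical aliquots extracted alone.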